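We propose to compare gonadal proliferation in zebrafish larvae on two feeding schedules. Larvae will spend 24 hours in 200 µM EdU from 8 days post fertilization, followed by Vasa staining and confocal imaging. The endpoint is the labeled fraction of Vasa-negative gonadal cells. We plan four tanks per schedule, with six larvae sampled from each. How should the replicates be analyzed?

Review: An analysis is only useful if the label reports division, and this one also depends on cells taking in a supplied compound. Any population that fails to do so will seem to be resting. Germ cells at this age can stay entirely EdU-negative while multiplying, possibly from poor incorporation. Experience differs among laboratories, so a germ cell project should check EdU against phospho-histone H3.

Your endpoint, however, counts only Vasa-negative cells. These are the soma, which labels well at this age and dose, so EdU is suitable as proposed. Calculate a fraction for each larva, average within tanks, and compare schedules with four replicates each, since food is assigned by tank. Report the result as somatic proliferation.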